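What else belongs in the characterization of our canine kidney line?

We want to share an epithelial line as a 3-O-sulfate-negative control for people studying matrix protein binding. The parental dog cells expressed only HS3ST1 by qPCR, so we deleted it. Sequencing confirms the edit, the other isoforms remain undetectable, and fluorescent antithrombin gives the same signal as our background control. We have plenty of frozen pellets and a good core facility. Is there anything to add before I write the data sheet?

Measure the 3-O-sulfated structures directly before you call the line negative. Antithrombin binds only a subset of them, and failing to detect an enzyme's RNA does not prove that its products are missing. Your two results can therefore agree while most of the modification remains. Evidence for this is sparse and the source of the remainder is unknown, so you need numbers from your own pellets.

1. Take about four million cells each of the parental and edited lines, and digest them with protease.
2. Add a carbon-13-labeled recovery standard, purify the heparan sulfate by anion exchange, and desalt it.
3. Spike in carbon-13-labeled 3-O-sulfated oligosaccharide standards covering several motifs. Go beyond the antithrombin-binding type, or you will repeat the blind spot of your stain.
4. Digest with heparin lyases I and II, and then add labeled disaccharide standards.
5. Derivatize with 2-aminoacridone and run LC-MS/MS for both disaccharides and tetrasaccharides. This is the request to stress with your core. Many 3-O-sulfated sites survive digestion as tetrasaccharides, which a routine disaccharide service will miss.
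6. Calculate each amount as (native peak area / standard peak area) × amount of standard added.
7. Compare every 3-O-sulfated species, and their sum, between the lines. Check recovery, and look for shifts in N-, 2-O- and 6-O-sulfation that could also affect binding.

On the data sheet, list which structures disappeared and which persisted, and state that anything outside the panel is unmeasured. If the core cannot do this, describe the line as lacking HS3ST1-dependent, antithrombin-binding heparan sulfate.

The cells are useful either way. A decrease in binding that is rescued by active HS3ST1, but not by a catalytically inactive version, shows that the enzyme's products contribute. However, warn recipients that unchanged binding cannot rule out a need for 3-O-sulfate, and that whatever binding survives a partial decrease may still depend on it.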